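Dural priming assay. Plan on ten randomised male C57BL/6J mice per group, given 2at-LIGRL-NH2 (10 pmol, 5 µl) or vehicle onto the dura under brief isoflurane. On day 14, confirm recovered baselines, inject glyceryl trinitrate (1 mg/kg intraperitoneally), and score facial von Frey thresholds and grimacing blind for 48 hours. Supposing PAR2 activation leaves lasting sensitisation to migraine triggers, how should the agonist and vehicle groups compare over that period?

Let's start at day 14, when both groups are back at baseline and receive the same challenge. What separates them is their earlier PAR2 activation, since anaesthesia and dural injection were matched.

Could glyceryl trinitrate cause hypersensitivity and grimacing by itself? It can, but the usual dose for a robust response in naive mice is about 10 mg/kg, and we are giving a tenth of that. We expect at most a mild, brief effect, shared by both groups. It could not create a difference between them, and it would hide one only by pushing controls near the von Frey floor, which is unlikely here.

Could we be seeing leftover pain from the first injection? Two weeks and confirmed recovery make that unlikely too.

So we expect the agonist group to show a clear fall in facial thresholds and more grimacing, while vehicle mice stay near baseline or change only slightly. Roughly, the gap should open within one to three hours and be greatest over the first several hours. Grimacing will probably fade first, while mechanical hypersensitivity may last to 24 hours and should be resolving by 48. That pattern would support lasting PAR2-induced priming.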